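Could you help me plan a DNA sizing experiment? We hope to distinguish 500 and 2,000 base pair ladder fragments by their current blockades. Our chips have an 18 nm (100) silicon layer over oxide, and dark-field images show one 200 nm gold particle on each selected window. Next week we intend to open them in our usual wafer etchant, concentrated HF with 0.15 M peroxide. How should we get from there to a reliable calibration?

Change the etchant first, because your calibration depends on a small, round aperture. An excess of HF gives straight holes in thick wafers, but on your film that peroxide level sends the gold sideways. You risk a slit under 10 nm across and possibly micrometers long, with a large baseline current and blockades that are hard to interpret.

1. Bring peroxide down to 20 mM and keep HF around 19 M. Mix a fresh batch from 160 parts water, 320 parts 49% HF and one part 30% H2O2 by volume.
2. With the rear oxide covered, treat a spare chip with 10–20 µL for about one minute. Observe every HF precaution, because a small skin exposure can be deadly.
3. Check several-micrometer SEM fields, as the evidence behind this dose is only qualitative. Slits call for half as much peroxide at the same HF strength.
4. Select windows showing a single circular undercut by differential interference contrast, and confirm diameters near 4–5 nm by TEM on companion chips.
5. Record each fragment separately to build the calibration before running mixtures.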